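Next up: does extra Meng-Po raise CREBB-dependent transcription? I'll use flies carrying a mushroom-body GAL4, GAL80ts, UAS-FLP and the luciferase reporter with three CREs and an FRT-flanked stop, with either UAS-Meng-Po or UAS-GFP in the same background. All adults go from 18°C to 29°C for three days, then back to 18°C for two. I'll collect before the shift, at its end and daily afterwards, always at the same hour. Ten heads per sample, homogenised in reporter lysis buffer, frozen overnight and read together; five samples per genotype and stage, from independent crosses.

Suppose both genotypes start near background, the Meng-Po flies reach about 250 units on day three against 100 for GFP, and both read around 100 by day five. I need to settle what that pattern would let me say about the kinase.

At 18°C, GAL80ts blocks GAL4 and the stop cassette keeps the reporter silent. At 29°C, GAL4 drives FLP together with Meng-Po or GFP. FLP removes the stop permanently, so luciferase thereafter follows CRE-driven transcription in those mushroom-body cells. Cooling shuts off further transgene expression but leaves the reporter working.

Warming and excision will therefore raise the signal by themselves. Could that pass for a kinase effect? They would have to act much more strongly in the Meng-Po flies, yet both genotypes share the temperature schedule, driver, FLP, reporter and number of UAS transgenes. The GFP rise to 100 already measures their contribution. Also, excision in more cells would leave a lasting difference, whereas both groups read 100 by day five. Neither explains the extra 150 units. Collecting at the same hour takes care of the reporter's daily rhythm.

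The fall from 250 to 100 fits turnover of the extra kinase and luciferase once GAL80ts is active again. Settling at 100, above the starting background, is expected because the stop cassette is gone.

If the independent crosses agree, I can say that inducing Meng-Po in adult mushroom bodies raises CREBB-dependent transcription, as measured by this CRE reporter, about 2.5-fold, and that activity returns to the control level within two days of ending induction. I'll plot all five samples per stage and compare genotypes on each day.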